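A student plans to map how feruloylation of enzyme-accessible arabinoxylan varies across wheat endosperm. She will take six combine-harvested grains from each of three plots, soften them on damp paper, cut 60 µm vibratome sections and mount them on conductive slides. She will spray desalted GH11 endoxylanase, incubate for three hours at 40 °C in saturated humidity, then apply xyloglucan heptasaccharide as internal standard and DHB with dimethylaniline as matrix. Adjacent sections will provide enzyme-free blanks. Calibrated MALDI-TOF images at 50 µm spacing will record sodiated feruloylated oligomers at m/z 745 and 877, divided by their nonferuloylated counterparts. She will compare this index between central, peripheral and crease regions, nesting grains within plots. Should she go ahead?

First we can check the masses. Sodiated chains of four and five pentoses fall at m/z 569 and 701, and a feruloyl group adds 176, giving 745 and 877. These are plausible GH11 products. Nearby sodiated hexose oligomers from starch or fructan fall at 689 and 851, and the xyloglucan standard sits at 1085, so none overlaps.

A closer neighbour is acetylated arabinoxylan. Singly acetylated chains of five and six pentoses appear at 743 and 875, and their second isotope peaks, roughly a tenth as intense, would land on her targets. Enzyme-free blanks would miss this, because those fragments also require digestion. That could matter in young, heavily acetylated endosperm. However, combine-harvested grain is mature, and endosperm acetylation falls substantially during development, so we would expect a small contribution here.

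What about uneven digestion? Wheat contains xylanase inhibitors, and arabinose substitution and ferulate cross-links both restrict GH11. These would distort a map of total ferulate, but she is explicitly asking about the enzyme-accessible fraction. Dividing by the corresponding nonferuloylated oligomers also reduces the effects of local yield and matrix deposition. The two forms need not ionise equally for that ratio to serve as a relative index.

Finally, we should consider handling. Softening just enough to section is unlikely to cause the wall breakdown seen in established germination, and the blanks would show oligomers released by enzymes already in the grain. Desalting limits stray adducts, and the mild incubation and matrix should preserve ferulate esters. Humidity may spread products beyond one pixel, including some from the ferulate-rich aleurone, but she is comparing broad regions rather than single cell layers.

She should go ahead as planned. I am reasonably confident that the index will reflect regional differences in feruloylation of accessible arabinoxylan, with the least certainty right at tissue boundaries.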